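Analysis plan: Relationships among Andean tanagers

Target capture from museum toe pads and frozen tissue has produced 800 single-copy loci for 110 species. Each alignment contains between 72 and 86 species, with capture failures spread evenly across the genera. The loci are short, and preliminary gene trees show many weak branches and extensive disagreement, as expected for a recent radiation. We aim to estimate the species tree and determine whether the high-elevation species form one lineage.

We will use hybrid weighted ASTRAL. That choice becomes doubtful when scattered absences reach about 80% per gene, where it can be less accurate than ASTRAL-III and one would run Asteroid, unweighted ASTER and ASTRAL-III together. Loci limited to individual clades would instead favor support-weighted ASTRID. Our alignments lack only 22–35% of species, without taxonomic clustering, so neither concern applies. In this range, discounting unreliable quartets generally improves on an unweighted analysis.

Gene trees will be estimated with branch lengths and aBayes supports, and weak branches will be retained. Each support s will be converted to (3s − 1)/2 before all 800 trees are summarized.

Support-weighted ASTRID, which is roughly a hundred times faster, will provide a routine second estimate from the same input. We will report the hybrid weighted ASTRAL topology as our result and identify any clades on which the two differ. The high-elevation species will be assessed by whether they form a clade in that topology and how strongly it is supported.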